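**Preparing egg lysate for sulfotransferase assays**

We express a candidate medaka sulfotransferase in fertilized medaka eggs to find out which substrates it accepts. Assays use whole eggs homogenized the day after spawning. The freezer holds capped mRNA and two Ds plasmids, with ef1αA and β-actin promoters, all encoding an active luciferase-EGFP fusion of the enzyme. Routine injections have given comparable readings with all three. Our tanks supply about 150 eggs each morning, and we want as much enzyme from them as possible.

1. **Take the ef1αA plasmid and plan to inject the yolk.** This pairing matters most, giving around 3.5 times the activity of cytoplasmic delivery. The stocks look equivalent in cytoplasm, but neither β-actin nor mRNA benefits much, if at all, from the move.
2. **Combine 10 ng/µL plasmid with 100 ng/µL Ac transposase mRNA.** Expression is weaker at 1 ng/µL plasmid, and 20 ng/µL only raises mortality. Keep the Ac mRNA, as the effect of leaving it out is unknown.
3. **Load a quarter more one-cell eggs into wells than you normally would.** Roughly seven in ten survive this route, compared with eight in ten ordinarily. There is no need to orient the cell.
4. **Expel 2–4 nL with the tip inside the yolk.** The habit of aiming for the cell serves expression in the embryo. Our lysate includes everything outside it too, so that habit could sacrifice over two thirds of the available activity.
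5. **Incubate for one day at 28°C.** Waiting longer lowers activity.
6. **Pick the fluorescent eggs.** Almost every survivor should qualify. A glowing yolk with a dim embryo is the intended result.
7. **Homogenize with the yolk, initially at 40 eggs per 50 µL of buffer.** Removing it would throw away much of the product.
8. **Spin and assay the supernatant alongside uninjected lysate.** This separates added activity from the eggs' own. If comparing variants, divide by luciferase from the same tube to correct for expression.
9. **Verify the advantage on first use.** It is not established for every protein or strain, so try each stock at both sites before retiring any. Because eggs are scarce, score activity per positive egg × survival fraction × positive fraction. Counting green eggs alone conceals differences in yield.

For transgenic lines or expression in embryonic tissues, continue to inject the cytoplasm.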